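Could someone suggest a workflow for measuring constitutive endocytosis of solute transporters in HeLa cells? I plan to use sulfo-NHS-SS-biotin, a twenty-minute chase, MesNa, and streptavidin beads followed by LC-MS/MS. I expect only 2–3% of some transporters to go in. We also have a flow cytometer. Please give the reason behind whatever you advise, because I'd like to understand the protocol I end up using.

Build it around a never-warmed, stripped control. Some biotin survives MesNa on the cell surface, and the beads collect it as though it were internalized. At your uptake, a 2% residual would be nearly half the signal.

That residual is known to be uncleaved, exposed biotin. Nobody knows why it escapes reduction, or why labs get different amounts, from under 0.1% to 2% or more. You therefore need your own measurement.

1. Prepare unlabeled, cold unstripped, never-warmed stripped and warmed stripped cells. Except for the chase, work at 0–4 °C to halt trafficking, and wash with Mg/Ca-PBS.
2. Strip three times in the dark with 300 mM MesNa in 50 mM Tris pH 8.6, 100 mM NaCl, 1 mM EDTA and 0.2% BSA.
3. Rinse, quench remaining reductant with 5 mg/mL iodoacetamide for 10 minutes in the dark, and wash.
4. Fix and permeabilize aliquots, stain with fluorescent streptavidin, and run flow cytometry. Confocal imaging barely shows a 2% residual.
5. Subtract the unlabeled reading and divide by the unstripped total. The never-warmed value is r, and warmed minus r estimates uptake, f. Calculate the contaminating share, r(1 − f) / [f + r(1 − f)]. Repeat with f = 0.02, remembering that a transporter's residual may differ from the bulk value.
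6. Unless that share is negligible, mask intact cells after quenching with 25 µg/mL free streptavidin in Mg/Ca-PBS plus 1% BSA for 30 minutes. In HeLa, this removes detectable surface label and spares internal label.
7. Wash extensively, because leftover streptavidin would bind internal biotin, then lyse without reductant.
8. Confirm on unlysed aliquots that r falls and f holds. If r stays up, look for damaged cells or accidental warming.
9. Process never-warmed cells identically for MS, subtract their peptide areas before calculating ratios, and distrust transporters near that background.

It hasn't been established that the mask lasts through lysis and capture, or prevents more false identifications than subtraction alone. For transporters this slow, plan to mask unless step 5 clears you, and do step 9 regardless.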